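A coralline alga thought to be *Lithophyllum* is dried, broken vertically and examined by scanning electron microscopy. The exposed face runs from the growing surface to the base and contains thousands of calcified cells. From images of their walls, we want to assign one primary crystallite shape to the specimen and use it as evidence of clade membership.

An image records the original crystallite plus any later alteration, and either may vary among tissues. Perithallial crystallites, and usually epithallial ones, look ragged or granular even when hypothallial plates are regular rhomboids. More perithallial images therefore only repeat the error.

It follows that tissue must be chosen first. Locate the basal hypothallus, or a secondary hypothallus covering an old conceptacle. Between its filaments, score the outermost wall layer face-on in several cells.

Because evidence is limited and laboratories report mixed results, test whether this holds in your material using a sequenced specimen.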